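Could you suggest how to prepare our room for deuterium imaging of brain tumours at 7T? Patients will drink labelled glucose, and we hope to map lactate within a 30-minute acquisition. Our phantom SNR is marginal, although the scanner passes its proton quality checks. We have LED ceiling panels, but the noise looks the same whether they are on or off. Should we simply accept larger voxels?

Before giving up resolution, measure the noise with the lighting disconnected at its circuit breaker. LED drivers can remain energised when the panels are dark. Any interference they emit at 46 MHz could therefore be in both of your measurements while leaving proton checks untouched.

Start with a phantom session.

1. Ask facilities to trace and label the breaker, which may sit in your technical room. Obtain approval for operators to use it, and verify that ventilation, oxygen monitoring, emergency lights and the intercom are unaffected.
2. Load the coil, close the RF door and sample deuterium noise with transmission disabled. Leave gain and bandwidth unchanged.
3. Run several rounds of panels on, panels off normally and breaker off, to separate real changes from drift.
4. Review the spectrum and standard deviation for every channel, along with interchannel covariance.
5. Calculate R = standard deviation in the tested state / standard deviation with the breaker off. You keep 1/R of your SNR, so matching a 30-minute isolated scan takes 30 × R² minutes.

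If ordinary switching is repeatably as quiet as isolation, use it. Otherwise, follow this routine for each patient.

1. Make them comfortable, explain that it will be dark and shut the RF door.
2. Turn off the labelled breaker, however dark the room already looks.
3. Verify that you can still monitor them. Compare a quick noise scan with a breaker-off reference at comparable loading, and inspect the door seal and other powered devices if it is high.
4. Keep the circuit isolated until acquisition ends, then restore it before bringing them out.

Collect prescans and phantom calibrations in that same state, since transferring coil weights assumes similar noise covariance.

This advice derives from one 7T facility, and no typical improvement is established. Choose your voxel size after your own measurement, and repeat the test whenever the lighting is altered.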